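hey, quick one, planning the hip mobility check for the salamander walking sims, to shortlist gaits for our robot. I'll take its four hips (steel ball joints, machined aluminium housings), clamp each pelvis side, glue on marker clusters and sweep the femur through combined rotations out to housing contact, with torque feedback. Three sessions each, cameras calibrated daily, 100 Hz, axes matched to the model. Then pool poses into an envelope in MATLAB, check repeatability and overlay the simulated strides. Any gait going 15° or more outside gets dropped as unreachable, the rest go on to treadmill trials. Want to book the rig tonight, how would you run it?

The main thing to weigh is whether a clamped bench sweep finds the same limits the hips will meet while walking. In an animal, that would be doubtful, because soft tissue, loading and muscle activity all alter the range. Your limit is contact with a machined housing, and you are measuring the robot's own joints. Elastic deflection under walking loads should be roughly a degree or less, far short of what would rescue a stride lying 15° outside.

Measurement error also looks small. Marker noise of roughly 0.2 mm across a 50 mm cluster corresponds to about a quarter of a degree. Allowing for clamp flex and axis alignment, I would guess one to three degrees overall. At a sweep speed of, say, 30° per second, 100 Hz gives a pose every 0.3°, so you will not miss contact, and torque feedback should identify such a hard stop clearly.

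Sparse coverage could make the envelope too small, particularly where rotations interact. However, you are sweeping combined rotations, the housing boundary should be geometrically simple, and three sessions will expose poorly sampled regions. Pooling could make the envelope slightly generous, but machining differences between hips should be much smaller than your margin. A generous envelope also just passes a marginal gait to the treadmill, which is where problems with limb collisions, actuator speed and torque will be tested anyway.

I would book the rig and run it as planned. I am confident that the risk of discarding a reachable gait is low, because your cutoff is several times the likely combined error and the stops are rigid.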